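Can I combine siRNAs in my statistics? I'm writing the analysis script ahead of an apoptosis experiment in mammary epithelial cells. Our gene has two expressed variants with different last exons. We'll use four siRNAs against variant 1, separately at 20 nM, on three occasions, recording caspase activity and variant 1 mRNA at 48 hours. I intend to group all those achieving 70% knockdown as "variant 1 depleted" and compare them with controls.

**Accepted answer:** Grouping declares that several treatments produce the same state, and you would be deciding that from one component of a connected system. Equal effects on that component can hide unequal effects on its neighbours. Among a gene's transcripts, feedback is one candidate explanation and indirect off-target action is another.

Your "depleted" group could thus mix cells with extra variant 2 and cells short of it. If variant 2 affects survival, opposing effects could cancel, or be written off as scatter. If most of your siRNAs happen to push it the same way, you could get a convincing P value and attach it to the wrong variant.

Write the script on the expectation that variant 2 may not be at 100%. An siRNA that matches just one isoform often changes the other consistently, upward for some siRNAs and downward for others. The target typically changes more, leaving each siRNA with its own skewed ratio.

Add variant 2 and shared-region qPCR for every sample, along with an extra control transfection to show baseline variation. Keep siRNA identity in the data, and store three values relative to control: variant 1 (T), variant 2 (S) and T/S. Flag any siRNA that lowers both about equally as a whole-gene knockdown, even if it passes your cutoff. Then display caspase activity against all three values, siRNA by siRNA, with the three occasions as your replicates.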